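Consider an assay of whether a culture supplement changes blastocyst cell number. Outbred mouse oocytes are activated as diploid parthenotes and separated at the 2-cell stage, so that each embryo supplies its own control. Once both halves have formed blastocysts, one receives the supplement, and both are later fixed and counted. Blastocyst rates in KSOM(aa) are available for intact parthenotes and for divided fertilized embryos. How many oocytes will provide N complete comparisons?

Each comparison must pass four successive stages. Of M oocytes, a fraction a become diploid 2-cell embryos. Of those, s survive splitting as pairs, q of these yield two blastocysts, and r of these are recovered through imaging. Thus N = M × a × s × q × r, and

M = N/(a × s × q × r).

Estimating q from the available rates assumes that parthenogenesis and splitting do not interact. However, each rate reflects just one manipulation, and together they can cause widespread failure in KSOM(aa) that supports either alone. A high s says nothing about this later loss. Since M varies as 1/q, overestimating q fivefold leaves a fifth of the intended comparisons.

Therefore q must be measured on split parthenotes, medium by medium. Start with SAGE 1-Step and a second single-step human IVF medium, allocating about 25 pairs each from common activations. Score at 72 hours, choose a medium, and insert q's lower confidence bound.

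The interaction is documented in only one laboratory, with B6C3F1 oocytes and homemade KSOM(aa). Adding a KSOM(aa) arm tests it in your stock.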